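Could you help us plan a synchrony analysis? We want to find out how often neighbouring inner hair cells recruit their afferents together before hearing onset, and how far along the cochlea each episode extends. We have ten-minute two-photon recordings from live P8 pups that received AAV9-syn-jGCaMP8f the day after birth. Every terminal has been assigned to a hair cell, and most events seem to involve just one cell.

Your estimate depends on catching events in both neighbours, so I would settle labelling first.

1. Collect new recordings using NeuroD1-Cre with a Cre-dependent GCaMP6f line. Your viral approach may reveal only about a tenth as many transients, probably through weak expression, making shared episodes look solitary.
2. Measure coincidence and spread in those transgenic animals.
3. In both datasets, check whether apparent nonparticipants are dimmer or noisier, since the cause of the shortfall isn't firmly established.
4. Treat viral participation as a minimum. A faster sensor helps little when too few photons arrive.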